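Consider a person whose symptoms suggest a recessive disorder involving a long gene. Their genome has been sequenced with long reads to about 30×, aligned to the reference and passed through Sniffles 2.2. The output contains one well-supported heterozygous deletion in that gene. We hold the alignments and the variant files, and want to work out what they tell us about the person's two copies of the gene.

Start with how reads accumulate.

1. Each chromosome copy contributes about half the diploid depth D. A region with C copies has expected depth d = CD/2, so C = 2d/D.

2. A heterozygous deletion leaves one copy, a duplication makes three, and a triplication makes four. Their expected ratios d/D are 0.5, 1.5 and 2.

3. For events over 50 kb, Sniffles tests central depth against flanking depth. By default, a deletion must fall below about 0.66.

4. With flanks at 30×, the expected centre is 15× and the ceiling is about 20×. Uneven coverage can close that gap. One deletion can thus pass while a larger one on the other allele fails, so a single call leaves the genotype undetermined.

5. Filtering leaves the alignments intact. Therefore, plot binned depth across the gene and a few megabases either side, whatever was called. Widen the bins until noise in normal regions is clearly smaller than a one-copy shift, then calculate C. This is the decisive check.

6. Raising the ceiling can readmit a rejected deletion. Rerun with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and compare outputs. Weaker filters can also admit artefacts, so check additions against depth and junction reads.

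7. Large gains can remain uncalled even after tuning or realignment. Assess them by depth or optical mapping, and reject calls whose boundaries disagree with the depth changes.

8. Depth sums both chromosomes, so it cannot establish phase. Link two variants through reads, or use optical mapping at over 100× with a molecule N50 above 230 kb. Take exact breakpoints from sequencing.

It follows that a lone heterozygous deletion is reportable only when the remaining exons have normal dosage and neither relaxed nor small-variant calling finds a credible second variant. This reasoning supplies no miss rate or size cutoff, and practical evidence is thin, so test your pipeline on known positives.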